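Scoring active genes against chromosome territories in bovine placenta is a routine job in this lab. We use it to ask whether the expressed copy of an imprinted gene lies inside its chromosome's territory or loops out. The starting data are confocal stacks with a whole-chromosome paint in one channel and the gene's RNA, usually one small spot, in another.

Scoring these images directly can mistake displaced RNA for a looped-out gene.

1. Follow tyramide RNA detection with denaturation and a locus-specific DNA probe in a separate colour, because paint does not pinpoint the gene.
2. Keep nuclei showing both alleles, since a missed allele can make a spot look displaced.
3. Compare each spot's 3D distance to the nearest allele with a resolution-based limit, such as 1 µm, to establish coincidence.
4. Score looping from the DNA signal only if coincidence is consistent. Otherwise, record RNA location alone, because its source is unidentified.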